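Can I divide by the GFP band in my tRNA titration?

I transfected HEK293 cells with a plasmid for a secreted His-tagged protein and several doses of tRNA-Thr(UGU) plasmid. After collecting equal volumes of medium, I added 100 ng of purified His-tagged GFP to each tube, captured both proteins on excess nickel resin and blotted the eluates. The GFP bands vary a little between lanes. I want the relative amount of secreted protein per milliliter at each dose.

Check where the GFP was made, because that determines whether the tRNA could have changed its amount. Yours went into the collected medium as a fixed mass of purified protein, so go ahead and divide by it.

Trouble arises when the treated cells make the GFP themselves. Overexpressed tRNA-Thr(UGU) can increase output from a co-transfected, codon-optimized GFP gene in HEK293 cells, even with almost no matching codons. A ratio would then hide some of the target's increase. Your GFP was never translated in those cells, and its variation reflects capture, elution and blotting, which are the losses you want to correct.

With target band T and GFP band G, calculate [T(d)/G(d)] / [T(0)/G(0)] for each dose d. Subtract background first, and use an exposure at which both bands are in the linear range. Then average the fold changes from independent transfections, since a standard added after collection cannot correct for DNA delivery. That gives you the relative concentration in the medium that you asked for.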